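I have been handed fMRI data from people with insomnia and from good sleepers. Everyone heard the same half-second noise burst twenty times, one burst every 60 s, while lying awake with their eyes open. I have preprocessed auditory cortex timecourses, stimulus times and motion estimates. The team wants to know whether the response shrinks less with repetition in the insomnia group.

The usual approach is to compare early and late responses, and its flaw is that late responses can be sitting on the undershoots of earlier ones. When brief stimuli are packed into a block, those undershoots accumulate and depress the plateau. A group with shallower undershoots then seems to adapt less. With that design, I would measure the post-block offset and match on it before interpreting any decline.

These bursts are a minute apart, though. The response to a brief sound, undershoot included, is essentially over in about half that time. The twentieth burst starts from a recovered baseline just as the first does. Nothing builds up, so I have no reason to match on offset, and doing so could remove part of a real effect. Early versus late suits this job.

1. I will apply the same motion exclusions to both groups and account for slow scanner drift.
2. I will cut out each trial and express it as percent change from the mean of the 4 s before its burst.
3. I will average around the peak, starting with 4–6 s and confirming that window on everyone's data combined.
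4. For each person, I will subtract the mean of the first five trials from the mean of the last five, fixing those choices before looking at the groups.
5. I will compare the early amplitudes, because a difference in overall gain could change the absolute size of a decline.
6. I will compare the change scores with Welch's t-test and report the difference with its 95% confidence interval, alongside a plot of amplitude by trial.

If the groups start at comparable levels and the insomnia group declines less, I will report reduced habituation of the auditory BOLD response.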